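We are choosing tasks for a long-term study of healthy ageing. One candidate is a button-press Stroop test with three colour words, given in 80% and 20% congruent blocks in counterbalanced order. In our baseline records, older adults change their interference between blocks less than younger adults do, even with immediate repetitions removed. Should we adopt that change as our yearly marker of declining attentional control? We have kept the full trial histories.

That depends on whether the marker survives accounting for each word's own history. Seeing a word can bring back the response last made to it, and people are faster when that response is needed again. The episode is often several trials old, so removing immediate repetitions leaves much of its influence intact.

In your 80% block, the old response fits on 80% of congruent and 10% of incongruent trials. In your 20% block, it fits on 20% and 40%. The gaps are 0.7 and −0.2, so retrieval alone predicts a marker about 0.9 times the matching benefit. Your age groups might simply differ in that benefit.

1. Restore all trials. Link each to the most recent one showing the same word, in any colour, for that person and block.
2. Score `match` as +0.5 where the linked response equals the current correct response, and −0.5 elsewhere.
3. Give current, previous and linked congruency ±0.5 codes, named `cong`, `prev_cong` and `last_cong`.
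4. Exclude unlinked trials and those with a current, previous or linked error.
5. See whether block position alters the congruency-by-block interaction. If so, examine opening blocks separately.
6. Model response times with `cong * block_type` in a multilevel regression. Using the same observations, add `cong * prev_cong`, `match` and `cong * last_cong` individually, following the interaction and its confidence interval. Let these effects vary by age group.
7. Enter `match` and `cong * last_cong` together, then compare fit without each. Response retrieval and control-state retrieval overlap, so either alone may absorb the effect.

Support for this explanation is thin and inconsistent across labs, so check your shrinkage against the prediction above. If the marker disappears, recent retrieval is enough to explain it. If it persists, it could reflect control or accumulated contingency learning. For a marker specific to control, pilot a version with unbiased diagnostic items before committing to yearly testing.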